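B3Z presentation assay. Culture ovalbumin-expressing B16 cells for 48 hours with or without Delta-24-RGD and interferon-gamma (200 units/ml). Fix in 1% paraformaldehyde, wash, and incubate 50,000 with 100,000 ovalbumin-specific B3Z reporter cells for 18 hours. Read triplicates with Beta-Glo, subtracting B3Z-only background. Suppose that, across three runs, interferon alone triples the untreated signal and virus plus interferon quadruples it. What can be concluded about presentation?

What I am measuring is β-galactosidase, which B3Z cells make when their receptor recognises the ovalbumin peptide SIINFEKL on H-2Kb and activates NFAT. Could treated B16 cells switch that on without the peptide? They would have to provoke sustained calcium signalling, which interferon, adhesion molecules and costimulation do poorly on their own. Fixation and washing also stop cytokine secretion and remove most free virus and interferon. Without presentation, I would expect readings near background in every group, so nonspecific activation is an unlikely source of a threefold rise.

I also wonder about the tumour cells' own β-galactosidase, which can survive mild fixation and is not covered by the B3Z-only blank. That lysosomal enzyme prefers acidic conditions, however, and should contribute little beside induced bacterial enzyme in this reagent. Delta-24-RGD itself carries no lacZ. Ovalbumin-negative B16 cells and tumour-only wells would confirm both points, but I expect little signal from either. Meanwhile, B16 cells have low resting MHC class I, and interferon-gamma strongly induces both it and the peptide-processing machinery, which readily explains the result.

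I would conclude that interferon-gamma increases functional presentation of the ovalbumin epitope, and that adding virus raises the response by about a further third, provided that smaller difference holds across runs. The threefold and fourfold figures describe T-cell reporter activation, which need not be proportional to the number of peptide–MHC complexes, and they do not by themselves establish synergy.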